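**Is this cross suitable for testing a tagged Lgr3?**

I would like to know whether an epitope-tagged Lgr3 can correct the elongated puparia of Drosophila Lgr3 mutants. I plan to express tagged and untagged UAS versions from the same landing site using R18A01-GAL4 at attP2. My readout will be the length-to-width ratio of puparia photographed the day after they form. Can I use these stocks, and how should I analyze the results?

Use the stocks you have and analyze this as an ordinary rescue. R18A01-GAL4 is well suited to your measurement.

A driver made from a gene's own enhancer becomes a problem when it disturbs the very phenotype you hope to restore. R18A01 comes from Lgr3 and does this to glue spreading: some animals lose the behavior just by carrying the driver, which masks its rescue. Someone scoring that behavior would need to compare driver-only animals with driver-free siblings and move to an overlapping line such as R48H10-GAL4. You are measuring only puparium shape. The driver alone leaves shape normal, and expressing Lgr3 with it restores shape completely in mutants.

Here is how I would run it.

1. Generate mutants carrying the driver plus the tagged receptor, and mutants carrying the driver plus the untagged receptor. The latter are your positive control.
2. Include the usual references, which are wild-type animals, mutants with only the driver, and mutants with only each UAS transgene. The last groups will reveal any rescue from leaky expression.
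3. Raise all genotypes at the same temperature and density on the same food, with several independent vials of each.
4. Photograph the puparia in a consistent orientation, conceal the genotypes, and divide each length by the maximum width.
5. Compare the tagged group with the untagged group, the mutant controls and wild type. Report the differences with confidence intervals, taking variation between vials into account.

If both receptors bring the ratio back to normal, the tagged protein works for puparium shaping under these conditions. If only the untagged one does, look at the tag's effect on receptor abundance, localization or activity. If neither does, check the genotypes and expression, because the untagged version should rescue.

None of these readings depends on glue spreading, so changing drivers would gain you nothing. Go ahead with R18A01-GAL4.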